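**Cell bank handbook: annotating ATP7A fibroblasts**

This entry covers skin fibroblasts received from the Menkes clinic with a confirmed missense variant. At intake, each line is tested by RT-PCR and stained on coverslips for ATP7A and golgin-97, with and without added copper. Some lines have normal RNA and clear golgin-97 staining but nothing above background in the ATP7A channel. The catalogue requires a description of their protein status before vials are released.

1. Mark the line as pending. Native ATP7A is hard to see once it leaves the Golgi, so an empty channel cannot establish loss.
2. Run a Western blot with equal loads of patient, healthy and ATP7A-deleted lysates. Band strength reflects amount regardless of location, and the deletion confirms specificity.
3. Catalogue a normal band as failed Golgi localisation. This is the first suspicion with normal RNA, but it rests on few cases and must be checked each time.
4. Catalogue a weak or absent band as possible instability, since protein loss has now been measured.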